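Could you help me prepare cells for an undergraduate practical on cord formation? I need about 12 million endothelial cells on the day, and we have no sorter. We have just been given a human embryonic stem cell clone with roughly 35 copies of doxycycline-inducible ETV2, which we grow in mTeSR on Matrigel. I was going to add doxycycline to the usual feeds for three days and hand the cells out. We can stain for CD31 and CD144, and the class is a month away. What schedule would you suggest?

Do the induction in plain DMEM/F12, and allow two more days for expansion. Dense cultures of high-copy clones reach over 95% CD31+CD144+ cells in that medium. In mTeSR, your students could be handed a mixture in which something like one cell in five lacks that marker pair.

1. Six days before class, seed three wells of a Matrigel-coated six-well plate with 2 million single cells each, in mTeSR with 10 µM Y-27632.
2. After 24 hours, when the wells are nearly confluent, rinse them and add plain DMEM/F12 with 1 µg/mL doxycycline. Use no serum or growth factors. Read the bottle carefully, since Advanced DMEM/F12 contains insulin, and adding insulin lowers purity. ITS and standard B-27 also contain it, so omit them as a precaution.
3. Feed daily with the same mixture. Expect the cell number to drop.
4. After 72 hours of doxycycline, harvest with Accutase, count live cells and stain a sample for CD31 and CD144.
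5. Replate at about 30,000/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. B-27 is fine once induction is over. This medium gives better purity and yield than EGM2.
6. Feed the next day, and harvest the day after for the practical. Expect about 99% purity and roughly four cells for each stem cell seeded, so three wells should supply around 24 million.

As the clone is new to you, rehearse once now, with matching wells induced in mTeSR. On day three, multiply each live count by its double-positive fraction. Adopt plain medium if its purity approaches 95%, adding wells if cells are few. Otherwise, keep mTeSR if it does better. If both do poorly, check confluence, ETV2 induction and copy number. Then use the rehearsal's yield to set the number of wells for the class.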